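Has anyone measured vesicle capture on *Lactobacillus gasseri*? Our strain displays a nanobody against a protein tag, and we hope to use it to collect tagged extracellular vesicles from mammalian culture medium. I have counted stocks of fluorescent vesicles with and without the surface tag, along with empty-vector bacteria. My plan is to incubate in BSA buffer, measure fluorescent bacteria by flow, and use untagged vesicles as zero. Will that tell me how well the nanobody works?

Your zero may be too high. Untagged vesicles still carry mammalian glycoproteins, which may bind bacterial lectins that BSA cannot block. With enveloped particles, controls lacking the target protein can stick to lactobacilli more than the target-bearing particles do, so subtracting them hides capture.

Try binding in PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). This competitor can cut that sort of background severalfold while sparing nanobody binding. The support is slim and comes from virus-like particles on *L. rhamnosus*, so you need to verify it for your vesicles and species.

Using equal vesicle counts, cross both stocks with both strains, with and without sugar. Start with 4–5 hours at 4°C before washing and fixing. Success means that untagged binding becomes low on both strains while tagged binding to the display strain holds. Otherwise, adjust the concentration or change sugars.

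Report every combination, and calculate capture from tagged vesicles as display minus empty vector. Don't add the sugar if your binder recognizes mannose, or when measuring total collection including natural adhesion.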